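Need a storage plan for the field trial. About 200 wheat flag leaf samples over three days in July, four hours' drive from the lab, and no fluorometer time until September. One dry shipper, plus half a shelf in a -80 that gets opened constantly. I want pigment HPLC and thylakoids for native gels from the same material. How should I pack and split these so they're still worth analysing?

I'd freeze everything in the field, split it at collection, and make thylakoids in September. Halve each leaf lengthwise, putting 50 to 100 mg for HPLC in one prelabelled foil packet and the rest in another. Pool leaves within a plot if you need to reach 0.5 to 1 g for thylakoids. Sample at the same time each day and freeze within seconds, because xanthophylls change quickly.

Check beforehand that 400 flat packets fit the shipper. Charge it for at least 24 hours and test its hold time by daily weighing. Warm samples drain it, so take separate liquid nitrogen for snap-freezing, transported outside the passenger compartment. If space runs out, bury the HPLC packets in dry ice.

At the lab, put the packets in sealed bags inside a prechilled insulated box at the back of the -80, grouped by analysis batch with treatments mixed. Two months should be fine, though borrowed liquid nitrogen storage is better for the gel samples. Don't freeze-dry or store extracts.

In September, grind pigment samples frozen and extract in dim light. Grind the others straight into cold isolation buffer, adding 10 mM NaF if phosphorylation matters. Freezing can cost you some supercomplexes, so compare fresh and frozen wheat on a gel in June. If frozen leaves disappoint, bring a key subset home on ice and isolate that day.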